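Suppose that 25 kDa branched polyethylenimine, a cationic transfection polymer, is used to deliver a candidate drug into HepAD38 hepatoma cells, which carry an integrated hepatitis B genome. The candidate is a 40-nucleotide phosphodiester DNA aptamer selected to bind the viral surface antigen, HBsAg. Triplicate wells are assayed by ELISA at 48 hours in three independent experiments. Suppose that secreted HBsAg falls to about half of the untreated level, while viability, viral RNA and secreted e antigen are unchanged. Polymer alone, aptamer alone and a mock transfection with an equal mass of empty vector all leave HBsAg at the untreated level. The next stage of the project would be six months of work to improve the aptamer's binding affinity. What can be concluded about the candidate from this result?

Unchanged viability, viral RNA and e antigen make toxicity, reduced transcription and a general secretion block unlikely, since each should have moved at least one of those readouts. A repeated halving therefore looks selective for HBsAg. Improving affinity will only help, though, if the aptamer's specific binding causes it.

The empty vector seems to address that, but it is a control suited to plasmid experiments. A double-stranded circle thousands of bases long differs from an equal mass of 40-mers, which supplies hundreds of times more molecules, with exposed bases and different packaging and release from polyethylenimine. Polymer alone delivers no oligonucleotide, and aptamer alone enters cells poorly. None of our controls puts a comparable short strand inside the cell.

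That gap matters for this antigen. Single-stranded nucleic acid polymers of about 40 nucleotides can inhibit HBsAg particle secretion regardless of sequence, while sparing viral RNA and e antigen. The established ones have phosphorothioate backbones, which are more stable and hydrophobic than ours, so we cannot assume the same activity. However, polyethylenimine protects and delivers ordinary DNA, and the backbone difference alone cannot exclude a generic effect of these complexes. Our whole pattern could arise without any recognition of HBsAg.

The aptamer might also hide an ELISA epitope. Its inactivity when added alone argues against that, although free DNA can degrade in medium. Masking would require enough protected aptamer to be released and remain bound through the assay, so it is the lesser concern.

What we can conclude is that the aptamer and polymer together lower measured HBsAg. We can be sure that sequence specificity is untested, although whether the effect is actually generic remains open. Before committing six months, we should deliver scrambled and binding-deficient 40-mers of identical chemistry at the same doses and polymer ratio, and confirm the decrease by denaturing immunoblot. Affinity work is justified only if the candidate clearly outperforms those controls.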